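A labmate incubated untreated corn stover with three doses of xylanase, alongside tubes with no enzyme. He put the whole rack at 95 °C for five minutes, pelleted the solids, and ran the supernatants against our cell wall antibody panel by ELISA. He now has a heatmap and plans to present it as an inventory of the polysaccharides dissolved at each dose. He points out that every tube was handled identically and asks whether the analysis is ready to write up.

The inventory may be missing much of its arabinogalactan and rhamnogalacturonan-I. Untreated grasses release these even without enzyme, and his stopping step can sharply reduce their signals, probably because the glycans come down with denatured protein. Identical handling puts the same loss into the controls, where it goes unnoticed. No correction factor exists, so he needs fresh digests.

He should give the new tubes five minutes on ice and fifteen minutes at 4,000 × g and 4 °C. The supernatants then go through low-binding 0.2 µm filters and are snap-frozen in single-use portions for storage at −80 °C. To compare release across doses, he should thaw them on ice and coat at one shared dilution.

An additional set of no-enzyme tubes should be heated. Only antibody groups for which heated and unheated replicates agree can be read from heated liquid.

Finally, he should check whether xylanase added just before coating lowers the signal of a xylan-spiked, clarified control. If so, xylan needs its own heat-inactivated portion.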